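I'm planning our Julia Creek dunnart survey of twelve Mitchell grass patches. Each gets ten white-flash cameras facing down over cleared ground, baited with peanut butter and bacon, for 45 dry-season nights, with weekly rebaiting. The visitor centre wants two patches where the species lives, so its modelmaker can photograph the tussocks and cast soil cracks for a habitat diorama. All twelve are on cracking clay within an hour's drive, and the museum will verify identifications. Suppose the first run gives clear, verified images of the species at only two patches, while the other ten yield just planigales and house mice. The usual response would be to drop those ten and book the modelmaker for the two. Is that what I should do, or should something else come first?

My first hesitation is over those ten blanks. Baited cameras work best for animals that travel on the surface and come to bait, whereas this dunnart is an insectivore that shelters in soil cracks during the dry season. Even 450 camera nights per patch could miss a sparse population. The planigales and mice show that your cameras detect small mammals, but they don't establish that dunnarts are absent.

Would a miss change your decision, though? The visitor centre needs two places where the species lives, and you would have two. Finding it at a third wouldn't make either less suitable, and with every patch on cracking clay within an hour's drive, more surveying offers little gain in substrate or access.

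So what matters is whether the positives could mislead you. Confusion with the stripe-faced dunnart would be the obvious worry, but you have clear white-flash images verified by the museum. Could bait have drawn an animal in from quite different habitat? A food lure generally works over short distances, and Mitchell grass on cracking clay is the species' characteristic habitat anyway. You don't need proof of breeding or high density to model it faithfully. The ground cleared beneath the cameras would be unrepresentative, but those are small spots within whole patches, and the dry season is when the cracks are open for casting.

I'm confident that nothing else needs to come first. Drop the ten from the diorama shortlist, recording them as patches where the species was not detected, and book the modelmaker for the two confirmed patches before rain closes the cracks.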